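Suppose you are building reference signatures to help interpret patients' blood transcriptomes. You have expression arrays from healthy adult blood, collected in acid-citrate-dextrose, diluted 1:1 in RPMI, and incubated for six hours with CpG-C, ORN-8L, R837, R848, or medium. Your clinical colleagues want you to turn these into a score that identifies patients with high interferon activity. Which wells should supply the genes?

Most people would start with the CpG-C wells, because CpG-C induces interferon in isolated mononuclear cells, or PBMCs. But their score could end up measuring inflammation under the wrong name. In this blood preparation, expect CpG-C and ORN-8L to drive mainly IL-1/NF-κB genes. Do not count on even a secondary interferon signature.

So begin by sorting the agonists by chemistry. CpG-C and ORN-8L are oligonucleotides. R837 and R848 are small molecules, and they do induce interferon here. Base each expectation on data matching the chemistry, sample matrix, anticoagulant, and timing. This is the step that matters most.

Next, test each label before you attach it. Take IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA as an inflammatory set, and IFIT1, ISG15, MX1, and RSAD2 as an interferon set. For each donor, count the genes induced at least twofold over the medium well, divide by the size of the set, and multiply by one hundred. Keep the two scores apart.

Then check at the bench, because the evidence is thin and laboratories do not all agree. Titrate both oligonucleotides in blood and PBMCs from the same people. Include R848 to show that the blood can produce interferon, and recombinant IFN-α to show that it can respond. If those controls work and an oligonucleotide induces interferon only in PBMCs, suspect the matrix. Plasma might alter how oligonucleotides behave, but that is unproven.

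You can also look for B-cell activation by flow cytometry as a sign that CpG-C is active. Exclude endotoxin before crediting either oligonucleotide with the inflammation, and remember that these genes do not prove which receptor was used.

Finally, build the patient score from wells with a demonstrated interferon response, probably R837 or R848. Since R848 also causes inflammation, keep the genes that IFN-α induces too. If you later change the anticoagulant, dose, delivery reagent, or incubation time, pilot again.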